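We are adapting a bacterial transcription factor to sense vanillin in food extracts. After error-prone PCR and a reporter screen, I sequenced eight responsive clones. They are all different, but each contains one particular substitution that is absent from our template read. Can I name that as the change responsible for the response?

You cannot yet, because most of your library may have carried it already. A variant invisible in the template read can become the majority during PCR or cloning, with further errors making its descendants look unrelated. Sequence about four clones from that same library before screening, chosen at random on plates that only maintain the plasmid. If the substitution appears there too, regard it as probable background and investigate the changes that vary among responders. Before naming any cause, test it alone in a pure, verified parent.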